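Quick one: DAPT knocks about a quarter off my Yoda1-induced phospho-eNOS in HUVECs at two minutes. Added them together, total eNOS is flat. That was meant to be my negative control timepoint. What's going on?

Two minutes is a negative control for Notch-driven transcription, but not for everything DAPT can do. With simultaneous addition it has very little time to inhibit gamma-secretase, so I'd suspect a weaker calcium signal first.

1. DAPT at 10 µM can cut Yoda1-evoked calcium entry by roughly a third, which could explain your drop without involving Notch. The size may differ in HUVECs, so run fura-2 with your doses and timing, comparing area under the curve with and without DAPT. Check phospho-Akt too for effects on upstream kinases.

2. It may be blot variation. A quarter is within ordinary phospho-blot scatter, and small timing differences matter on a rising signal. Stagger additions, stop each well identically on ice with phosphatase inhibitors, and look for the drop in three or four independent experiments.

3. The mixture may deliver less Yoda1. It is poorly soluble, and combining concentrated stocks in a little medium can precipitate it. Dilute each separately into warm medium just before use, and match final DMSO.

4. You may have a fast, nontranscriptional gamma-secretase effect. Piezo1 can promote Notch1 cleavage through ADAM10, and the Notch1 transmembrane domain can signal with VE-cadherin at junctions. Whether that reaches eNOS within two minutes would need testing.

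Alongside the calcium check, compare DAPT with another gamma-secretase inhibitor, such as 1 µM L-685,458, and the ADAM10 inhibitor GI254023X at 5 µM, which appears to spare calcium entry. Try simultaneous addition and a 30 to 60 minute pretreatment, including vehicle and inhibitor-only wells. If the other drugs reduce phospho-eNOS with calcium intact and pretreatment strengthens the effect, the cleavage pathway is probably involved. A drop with DAPT alone suggests an off-target action, while one that disappears with separate dilution points to mixing. Blot cleaved Notch1 (Val1744) at 30 to 60 minutes to confirm that the drugs worked.

If the effect holds, see whether NOTCH1 knockdown removes the DAPT sensitivity, since gamma-secretase has many substrates. Use Piezo1 knockdown as your negative control, and bear in mind that this early drop could account for part of any inhibition at your later timepoints.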